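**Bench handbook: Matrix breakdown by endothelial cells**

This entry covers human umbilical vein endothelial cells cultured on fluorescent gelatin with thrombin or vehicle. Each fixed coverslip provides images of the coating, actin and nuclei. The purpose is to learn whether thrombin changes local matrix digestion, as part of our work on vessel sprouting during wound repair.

1. Review raw coating and actin images from every treatment. Thrombin increases contraction, so stimulated cells may tear gelatin that withstands controls.
2. Working blind, trace sharply edged gaps and their adjoining bright wrinkles. A threshold would mistake these gaps for digestion.
3. Exclude the traced regions before estimating background, then measure degraded area per nucleus in the remainder using one threshold.
4. Log torn area and omitted cells, because exclusion may discard strong responders.
5. Check uncertain gaps with GM6001, since these criteria lack validation. Tears should still form when metalloproteases are blocked.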